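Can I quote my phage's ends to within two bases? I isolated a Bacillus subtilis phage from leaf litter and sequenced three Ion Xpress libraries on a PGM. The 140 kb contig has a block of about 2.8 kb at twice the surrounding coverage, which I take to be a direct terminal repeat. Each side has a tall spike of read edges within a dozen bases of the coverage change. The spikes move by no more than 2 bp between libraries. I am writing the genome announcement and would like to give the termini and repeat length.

No. Your 2 bp describes how consistently the library fragments end, and the genome may extend beyond them. When terminal DNA is poorly represented, the spike and the coverage change are displaced inward together. Three libraries made with one kit can all have the same displacement.

In this kind of library, a convincing spike can be around 75 bp short of the terminus. The opposite end may be correct, so confirming one side does not validate the other. Evidence for this comes from few phages and the mechanism is unknown, which is why you need to measure your own ends.

First, firm up the candidates. Check that reads join the two ends of your contig. Then calculate, for every position, R = mean coverage of the following 100 bp / mean coverage of the preceding 100 bp. The repeat should open at a local maximum with R above 1.8 and close at a minimum with R below 1/1.8. At both, require one window to be above 1.8 times the genome-wide mean. Choose the highest read-edge count near each boundary.

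Next comes the part that actually fixes the ends, which is run-off Sanger sequencing. Design two primers within the repeat, each 150–250 bp from its candidate and pointing outward. Use virion DNA itself as the template, because a PCR product would only show you the end of the amplicon. Follow each trace well past the expected position. The primer binds both repeat copies, so when one template runs out and the other carries on, the signal drops by about half. The polymerase also adds an untemplated A there. Take the base before that A as the terminus, and recompute the repeat from the two confirmed positions.

If you must submit first, you could write: "Both termini are approximate, and either may lie roughly 75 bp further out. The repeat length of about 2.8 kb is a likely minimum." Do not simply extend the coordinates by 75 bp, since your error could be zero or larger than that.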